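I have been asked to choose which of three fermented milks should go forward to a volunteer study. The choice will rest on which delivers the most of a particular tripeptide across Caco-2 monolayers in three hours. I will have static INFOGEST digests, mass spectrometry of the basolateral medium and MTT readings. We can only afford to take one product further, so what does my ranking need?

Above all, I should filter the clarified digests at 3 kDa before diluting them 1:10. With a 10 kDa filter at that dilution, barrier resistance (TEER) falls within two to four hours, while MTT usually looks fine. I could end up nominating whichever milk makes the cells leakiest.

The tighter filter protects better, but labs disagree in their results, so I need a pilot here. I'll split each milk digest and a water digest between both cutoffs and expose replicate wells at 1:10. I'll also assay the tripeptide on either side of filtration, because unequal losses would distort the ranking too.

I'll take TEER at 0, 90 and 180 minutes and express each later value as a fraction of that well's start. Dividing by the same fraction for medium-only wells, washed identically, must give at least 0.80 both times. MTT must reach 80% of control as well.

If 10 kDa passes throughout, I can keep it. If neither passes, I'll dilute further and retest. Otherwise I'll rank the milks using 3 kDa filtrates that pass with enough tripeptide recovered.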